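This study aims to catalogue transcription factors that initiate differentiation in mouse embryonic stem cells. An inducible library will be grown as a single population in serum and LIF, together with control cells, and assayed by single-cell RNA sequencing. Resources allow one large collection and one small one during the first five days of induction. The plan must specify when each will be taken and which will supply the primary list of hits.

The large collection will be taken about 24 hours after induction, when many potent factors have already shifted the transcriptome. Waiting three to five days yields fewer hits, because some of these factors lower net growth, raise cell death and become rare in the pool. In my view, that disadvantage stems from differentiation itself.

Each factor will be scored by transcriptomic distance from controls, with its cell count shown. The small collection, which we will place at 72 hours, will capture slower responses. The primary list will come from day 1, and hits that later disappear will be retained and retested singly.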